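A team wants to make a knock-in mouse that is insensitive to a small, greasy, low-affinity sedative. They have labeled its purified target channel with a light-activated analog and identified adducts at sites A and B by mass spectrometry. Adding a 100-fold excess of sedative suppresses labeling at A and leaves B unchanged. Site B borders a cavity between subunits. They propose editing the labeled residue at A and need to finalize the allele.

The sedative binds weakly, so even this excess may fail to displace a tighter probe.

**Is B excluded?** No, it remains unresolved. Protection simply gives A priority.

**What would justify pursuing B?** Titrate the probe and look for reproducible labeling that appears at low concentrations and plateaus. Then seek structural or functional support for a pocket within one or two helical turns.

**How should they choose the allele?** They should first mutate pocket linings in cultured cells, measuring baseline function and drug response. If A mutants retain sensitivity, they should test B alone and combined with A.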